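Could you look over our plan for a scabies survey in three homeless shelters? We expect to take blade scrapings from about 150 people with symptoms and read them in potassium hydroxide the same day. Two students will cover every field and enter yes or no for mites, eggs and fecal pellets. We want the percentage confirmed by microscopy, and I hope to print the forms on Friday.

Add separate columns for mite fragments and eggshell fragments, and teach both students to recognise them from reference photographs. Scraping chops up mites and hatching splits eggs. With your present form, the students could inspect every field and still dismiss up to about a third of the positive slides.

Print the definitions on the sheet. "Mite" requires mouthparts and most of the body in one field, and "egg" requires an unbroken shell. Loose legs, mouthpart pieces and bits of body, sometimes showing only a bristle or spines, are mite fragments. V-shaped shells, boat-shaped halves, slivers and scraps are eggshell fragments.

Read at 100×. Photograph slivers and scraps and get another opinion while you still have the slide. Accept pellets only in piles, with two experienced readers agreeing if nothing else is present.

Divide slides with any accepted feature by all slides read. Alongside that, give the percentage from your original three columns and the percentage with slivers and scraps disallowed. My estimate of the loss rests on limited evidence, and these figures will show your own.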